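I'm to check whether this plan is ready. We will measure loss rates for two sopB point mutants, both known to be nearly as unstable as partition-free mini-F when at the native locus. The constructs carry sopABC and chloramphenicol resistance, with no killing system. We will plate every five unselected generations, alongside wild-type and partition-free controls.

The obvious worry is that plasmid-free cells will die uncounted, but these constructs encode nothing to kill them.

More interesting is the downstream readout, since an outcome needing little activity can make damaged proteins look sound. A badly slowed sensor kinase, for instance, can still drive a full reporter response. Likewise, sop genes beside their centromere can hide defects that supply from a second plasmid reveals.

But that requires a mutant good enough to pass in the native layout, and both of mine already fail there. With loss near the partition-free ceiling, separate supply has little to expose.

I'll run the plan unchanged, calculating loss from the early platings, while plasmid-bearing colonies are still plentiful, and reporting it beside both controls.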